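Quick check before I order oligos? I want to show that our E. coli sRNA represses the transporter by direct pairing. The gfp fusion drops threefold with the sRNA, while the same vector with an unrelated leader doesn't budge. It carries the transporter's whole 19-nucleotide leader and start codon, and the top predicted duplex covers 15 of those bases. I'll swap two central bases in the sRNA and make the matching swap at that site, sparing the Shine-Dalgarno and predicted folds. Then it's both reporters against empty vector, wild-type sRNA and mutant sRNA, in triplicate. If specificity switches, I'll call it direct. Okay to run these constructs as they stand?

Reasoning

The expected result is that each mutation alone weakens repression and the matched pair restores it. Let me see whether a direct interaction could plausibly fail to behave that way in your constructs.

A second binding site could keep the mutant reporter repressed, but a 19-nucleotide leader with 15 bases in the predicted duplex leaves very little room for one. Pairing within gfp, or a general effect on expression, is unlikely because the unrelated leader in the same vector does not respond. That control also makes general Hfq competition less attractive, and competition would hardly produce a reciprocal switch in specificity.

The duplex might tolerate two mismatches, although central changes are a sensible way to disrupt a helix this short, and even a partial reciprocal shift could be informative against threefold repression. The leader swap could alter basal translation, but you have spared the Shine-Dalgarno and predicted folds, and each reporter has its own empty-vector baseline. Finally, the mutant sRNA might be unstable. If it represses the matching reporter, though, that itself shows that enough functional RNA is present. These possibilities could make a negative result ambiguous, but none readily creates a false positive.

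I see no specific reason to expect the standard design to fail, so yes, order the oligos and run the six combinations as planned. If each reporter is repressed preferentially by its matching sRNA, you can confidently call that direct pairing at this site.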